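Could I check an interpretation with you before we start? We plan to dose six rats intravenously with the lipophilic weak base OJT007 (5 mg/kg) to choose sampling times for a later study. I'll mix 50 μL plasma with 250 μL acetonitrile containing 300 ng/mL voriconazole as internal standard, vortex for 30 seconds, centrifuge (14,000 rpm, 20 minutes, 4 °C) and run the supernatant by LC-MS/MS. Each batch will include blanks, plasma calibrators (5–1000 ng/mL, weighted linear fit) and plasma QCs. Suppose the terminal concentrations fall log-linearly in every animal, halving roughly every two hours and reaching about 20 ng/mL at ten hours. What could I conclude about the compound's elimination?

A lipophilic base is probably heavily protein bound, so my first thought is whether some goes down with the pellet. Five volumes of acetonitrile should unfold the proteins and release it into a solvent it likes, though. Your calibrators and QCs are also in plasma and get the same treatment, so they share any loss. Even losing a constant half would leave the log-linear slope untouched. To alter the half-life, recovery would have to change substantially with concentration, which would show in the calibration and low QCs. So I'd take the decline at face value.

You could conclude that OJT007 shows apparent first-order terminal elimination at 5 mg/kg, with a half-life of about two hours and a rate constant near 0.35 per hour. The ten-hour concentration is four times your lowest calibrator, comfortably in range. Extrapolating gives roughly 10 ng/mL at twelve hours and 5 at fourteen. For the later study at this dose, sample densely in the first hour, then at 2, 4, 6, 8, 10 and 12 hours.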